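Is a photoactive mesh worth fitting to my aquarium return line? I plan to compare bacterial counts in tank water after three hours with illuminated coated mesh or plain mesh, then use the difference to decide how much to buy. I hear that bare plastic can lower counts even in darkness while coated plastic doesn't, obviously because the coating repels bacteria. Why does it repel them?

Test both meshes lit and dark, in triplicate, before buying. Bare roughened acrylic roughly halves E. coli counts in buffer within two dark hours, while ZnF16Pc-coated acrylic barely lowers them, so subtracting the bare loss understates the light-dependent effect. Reduced sticking is the best guess, though the coating solvent and washes might be responsible. Your mesh in tank water could go either way. Calculate log10(start/end) for each run. If the dark losses differ, record the plain loss separately and size your purchase from coated lit minus coated dark, less any extra loss that lighting causes with plain mesh.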